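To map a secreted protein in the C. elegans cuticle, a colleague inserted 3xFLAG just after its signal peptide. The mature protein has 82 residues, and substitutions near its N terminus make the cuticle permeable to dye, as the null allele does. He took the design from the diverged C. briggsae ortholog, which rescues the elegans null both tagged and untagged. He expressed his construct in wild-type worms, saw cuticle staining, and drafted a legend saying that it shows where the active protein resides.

The tag sits beside residues already known to matter, and it adds about 22 mostly charged residues, over a quarter of the protein's length. This fusion could easily be dead. The briggsae result does not vouch for it, because orthologs can share a function without sharing tolerance for an insertion. Nor does the staining, since inactive protein can still reach its normal compartment. In wild-type worms, the endogenous gene would conceal the loss.

He should cross the construct into the null and, meanwhile, build a C-terminal fusion and one with a shorter tag. For several lines of each, he should score the fraction of dye-permeable animals alongside wild type, null and untagged rescue, and check protein size. Intact, secreted protein that repeatedly fails to rescue calls for a different design.

He should also freeze the tagged briggsae line, because every elegans fusion may fail. He could then image that line and publish it as a surrogate. Finally, he should blot wild-type cuticle fractions with an antibody against the native protein, including compartment markers and a control for contamination from broken cells.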